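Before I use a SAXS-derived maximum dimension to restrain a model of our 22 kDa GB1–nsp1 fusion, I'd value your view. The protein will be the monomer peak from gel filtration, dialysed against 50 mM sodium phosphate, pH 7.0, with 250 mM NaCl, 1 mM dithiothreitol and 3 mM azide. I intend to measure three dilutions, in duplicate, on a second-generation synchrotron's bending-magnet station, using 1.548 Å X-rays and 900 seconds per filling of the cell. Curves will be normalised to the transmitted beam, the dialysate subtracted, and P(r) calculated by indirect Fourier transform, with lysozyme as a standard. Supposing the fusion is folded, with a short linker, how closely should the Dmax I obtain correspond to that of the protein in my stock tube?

The 900 seconds catches my eye, because X-rays generate radicals that can cross-link protein, and a little aggregate stretches the tail of P(r). But exposure time has to be read alongside the source. A second-generation bending magnet delivers orders of magnitude less flux density than a modern undulator, over a fairly broad beam, and exposures of many minutes are ordinary there. Your dithiothreitol and azide both scavenge radicals as well. To shift Dmax, you'd need appreciable aggregate to build up during one filling despite that protection, which is unlikely for a small, folded protein on this station. It would also tend to show as a low-angle upturn and an excessive molecular mass against lysozyme. I wouldn't change the exposure.

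The rest suits the measurement. You start from monomer, the dialysate gives a matched background, 250 mM salt screens most charge repulsion, and three dilutions let you extrapolate away residual concentration effects. With folded domains and a short linker, the maximum dimension is reasonably well defined.

So your Dmax should match that of the stock protein within the usual precision of the transform, roughly 5–10%, or about half a nanometre for a particle this size. That uncertainty mostly comes from choosing where P(r) reaches zero. Go ahead and use it as a soft restraint with that tolerance.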